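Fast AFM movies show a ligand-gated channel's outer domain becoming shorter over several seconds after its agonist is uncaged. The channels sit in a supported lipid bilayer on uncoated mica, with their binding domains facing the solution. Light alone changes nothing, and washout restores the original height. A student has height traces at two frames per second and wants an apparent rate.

If channels switch between two heights at constant agonist concentration, the mean height approaches its final value at a rate proportional to the remaining difference. Integrating gives h(t) = h_final + (h_initial − h_final)exp(−kt).

The fitted k can mislead when an adhesive coating such as polylysine restrains subunits or captures ligand. These channels sit in lipid without any such coating, so the ordinary analysis applies. Measure heights relative to the bilayer, set time zero at uncaging, fit the mean trace, and check the residuals. Report k as the apparent rate at that agonist concentration.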